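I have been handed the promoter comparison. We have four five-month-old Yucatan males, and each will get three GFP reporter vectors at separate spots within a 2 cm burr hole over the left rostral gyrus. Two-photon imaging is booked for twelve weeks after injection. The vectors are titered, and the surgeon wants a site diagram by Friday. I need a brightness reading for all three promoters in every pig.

A hole in a growing pig's skull does not keep framing the same cortex. The bone thickens and remodels, while the brain grows little and tilts relative to it. By week twelve I should expect the lateral cortex to be under bone and the medial cortex to remain in view. If I ran my sites from left to right, the outermost promoter could look silent simply because it was covered.

So my diagram will show one front-to-back row in the medial half, which for this left-sided hole is toward the pig's right. The row must avoid the sagittal sinus and its veins and leave room for the objective. I won't count on the center staying visible either.

I'll photograph each spot with its neighboring vessels. If one is absent at imaging, we'll trace those vessels to the edge, remove more bone laterally, and look again before scoring it.

The evidence is only qualitative, so I'll take rim distances at both surgeries to refine the next cohort's diagram.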